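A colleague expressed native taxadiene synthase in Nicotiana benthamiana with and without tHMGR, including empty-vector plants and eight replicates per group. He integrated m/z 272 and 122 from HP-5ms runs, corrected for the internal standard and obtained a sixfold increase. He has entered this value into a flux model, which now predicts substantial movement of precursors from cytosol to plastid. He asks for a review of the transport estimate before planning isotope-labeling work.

The transport estimate depends on an increase that may not be taxadiene. In this plant, HMGR overexpression raises a host compound, and tHMGR raises it much more. It elutes around 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. His replicates, internal standard and empty-vector plants cannot detect the mistake, because the interference comes with the treatment. The biology also calls for caution, since the native synthase draws mainly on the plastid MEP pathway while tHMGR feeds the cytosolic mevalonate pathway.

He should do the following before refitting.

1. Repeat the experiment with empty vector, synthase alone, tHMGR alone and both genes. The missing tHMGR-only group matters most, because its signal cannot come from the synthase.
2. Record full scans over m/z 30–300.
3. Overlay 272 and 122 with the host compound's distinguishing ions, 218, 203, 175 and 147. Check spectra across the peak, especially the leading edge, against a taxadiene reference and the tHMGR-only extract.
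4. If both compounds are present, mix synthase-only and tHMGR-only extracts and adjust the oven program or column until they resolve. Rerun the samples and integrate taxadiene only.
5. If they stay merged, report the effect as undetermined and give no transport estimate. Subtracting the tHMGR-only area assumes that the synthase leaves the host compound unchanged.
6. Use a gain in the model only if the resolved peak grows, matches the complete taxadiene spectrum and is missing from plants without synthase.

The compound's structure is unknown, and its amount and separation may vary with conditions, so he must check on his own instrument. If the gain vanishes, these data give no support for increased transport, although they do not exclude some exchange between compartments.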